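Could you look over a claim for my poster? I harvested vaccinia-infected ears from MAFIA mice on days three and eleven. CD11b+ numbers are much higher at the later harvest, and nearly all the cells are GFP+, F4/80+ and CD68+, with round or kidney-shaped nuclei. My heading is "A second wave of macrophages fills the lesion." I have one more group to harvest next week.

Use that group to test the heading. Your second wave could be Ly6G+ cells, which can follow monocytes into skin and match every feature you describe, yet are probably not monocyte-derived.

Add Ly6C and Ly6G, using 1A8 because Gr-1 detects both. Gate CD11b+ singlets lacking CD19, CD90 and NK1.1, separate them by Ly6G and Ly6C, then inspect your macrophage markers within each subset. Write "monocytes/macrophages" only if most are also Ly6G−, ideally with support from separate CX3CR1-GFP animals. Until then, use "CD11b+ myeloid cells accumulate late."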